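A blocked process can seem unimportant when something else delivers the same result. Malaria parasites treated with fosmidomycin lose their own production of isoprenoid lipids, yet partly compensate by importing a substitute from plasma. Growth measurements then understate the drug's effect. Stopping manufacture need not stop supply.

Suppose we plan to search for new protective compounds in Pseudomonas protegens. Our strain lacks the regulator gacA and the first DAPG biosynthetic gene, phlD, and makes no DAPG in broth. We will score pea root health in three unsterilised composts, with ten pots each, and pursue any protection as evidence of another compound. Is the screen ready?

This screen also equates halted manufacture with absence, although imports could preserve the outcome. Compost corresponds to plasma, and the intermediate phloroglucinol to the salvaged lipid. Even without gacA, PhlABC can convert it to DAPG. Whether these composts supply it is unknown, but we could spend months rediscovering a familiar antibiotic.

Protection that survives a phlD deletion does not exclude DAPG. Before screening:

1. Delete phlA in frame in the gacA parent.
2. Grow the gacA, gacA phlD and gacA phlA strains on agar with and without 50 µg/mL phloroglucinol, including solvent and phloroglucinol-only controls. HPLC should show DAPG in only the first two when fed.
3. Compare their protection and colonisation in each compost.
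4. Treat protection lost only with phlA as probably due to DAPG, and pursue what remains.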